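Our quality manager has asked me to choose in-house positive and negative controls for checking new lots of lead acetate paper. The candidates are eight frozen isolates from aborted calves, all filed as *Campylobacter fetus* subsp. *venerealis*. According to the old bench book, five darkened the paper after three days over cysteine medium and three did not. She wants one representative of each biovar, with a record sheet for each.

The negative control is the risky choice. A three-day test overlooks something like one intermedius isolate in five, so any of those three could be a slow producer. If I adopted one, its occasional blackening could make us reject good paper.

I will begin with identity, accepting only candidates positive for both nahE and ISCfe1. Subspecies *fetus* generally produces H₂S as well, and ISCfe1 alone could be *C. hyointestinalis*. I prefer ISC2 primers. If we use the 2007 set, anything with nahE but no ISCfe1 needs an ISC2 retest. Old glycine results can err in either direction, so I will only compare them with PCR.

Next I will set up cysteine cultures with paper from an accepted lot, microaerobically at 37 °C for five full days. A sealed container and an uninoculated tube will guard against mistaking contamination for late production. I will try to borrow known strains of both biovars too.

At 72 hours, black means intermedius and white means pending, even over heavy growth. On day five I will look again, expecting most slow producers to have turned, and count those as intermedius too.

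Whatever remains white goes to the published L-cysteine transporter PCR. My negative control must give 310 bp, reflecting the partial deletion in biovar venerealis. A 714 bp band would make me favour intermedius, document both results and pass over that candidate. Sequencing could check its transporter, though an intact one need not yield detectable gas.

Each sheet will state the method and incubation time, with "presumptive" beside any five-day negative lacking PCR. Barring false positives, the probability that a negative is really intermedius is pm/(pm + 1 − p), with p our intermedius share and m our miss rate. I will start logging both readings against PCR to estimate them. That is worth doing because the evidence for five days is thin, especially for true venerealis isolates, and says nothing about other media or longer waits.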